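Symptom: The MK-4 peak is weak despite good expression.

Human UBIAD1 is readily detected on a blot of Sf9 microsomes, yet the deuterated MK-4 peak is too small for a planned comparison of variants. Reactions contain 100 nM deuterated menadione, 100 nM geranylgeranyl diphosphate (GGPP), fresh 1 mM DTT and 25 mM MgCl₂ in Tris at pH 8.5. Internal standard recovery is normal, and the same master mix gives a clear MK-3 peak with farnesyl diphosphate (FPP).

Likely cause: The MgCl₂ is suppressing the GGPP reaction. Although UbiA-family enzymes generally need magnesium, these microsomes make MK-4 best without a supplement. FPP and geranyl diphosphate respond the opposite way, gaining up to 30 mM, so a healthy MK-3 peak does not validate the buffer.

Remedy: Remake the mix with 100 mM Tris-HCl, pH 8.5, and 1 mM DTT, leaving out divalent metal. Keep the substrates unchanged and incubate 5 µg protein in 1 mL for three hours at 37 °C. Test each donor with 0, 0.1, 1, 10 and 30 mM MgCl₂. The fraction of MK-4 lost is 1 − (supplemented rate / unsupplemented rate). Do not assume that 1 mM or less is harmless, and restore magnesium only where it raises the rate.

Confirmation: Falling MK-4 alongside rising MK-3 argues against general enzyme damage.

Exceptions: Not every laboratory sees this pattern, so follow your own curves. Chelator-washed or purified enzyme may benefit from magnesium even with GGPP. Repeat the titration and check the pH optimum whenever the preparation changes.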